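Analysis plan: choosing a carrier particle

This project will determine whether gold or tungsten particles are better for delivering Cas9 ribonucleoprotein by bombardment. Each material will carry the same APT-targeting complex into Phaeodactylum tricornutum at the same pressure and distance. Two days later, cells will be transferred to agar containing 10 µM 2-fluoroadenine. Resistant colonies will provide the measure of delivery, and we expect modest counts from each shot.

Selection plates for both materials will also contain 5 µg/ml adenine. Without it, many successfully edited cells would go uncounted, weakening the comparison. Although adenine injures wild-type cells and APT mutants lack the enzyme to salvage it, it improves mutant recovery while preserving selection. Each material will be scored as colonies times the fraction verified as edited, divided by cells plated. Because the benefit is only thinly documented, one preliminary shot will be split evenly across drug plates with and without adenine, and guide-free controls must stay blank on both.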